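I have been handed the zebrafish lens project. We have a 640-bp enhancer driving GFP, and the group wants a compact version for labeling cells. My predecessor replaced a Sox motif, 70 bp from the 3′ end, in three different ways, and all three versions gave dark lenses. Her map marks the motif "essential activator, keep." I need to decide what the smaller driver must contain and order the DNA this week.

Her label goes further than her data. Three replacements make an accidentally created binding site unlikely, but each could leave a damaged protein complex that shuts down the rest. The enhancer might tolerate losing that whole end. So the comparison I most need is substitution against removal.

I'll keep two of her mutants, checking that they replace the full motif and preserve spacing. Then I'll trim 110 and 170 bp from the 3′ end. I want two endpoints because the deeper cut may take other inputs. Cutting out just the motif could simply damage the complex again.

Everything gets injected beside the full-length enhancer, since a truncation's behavior in another system may not carry over. Using an independent transgenesis marker, I'll count GFP-positive embryos out of all transgenics and note pattern and brightness in each tissue.

If substitutions and truncations both dim the lens, activating input is supported, though the cuts also remove neighbors. If only truncations do, other removed sequence probably matters. If neither does in my hands, I'll look for redundant sites and retest the substitution in an active fragment lacking them.

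If her mutants stay dark and a truncation glows, I have a candidate driver and a disagreement to explain. I'll flip about 60 bp around the motif, both mutated and unmutated, then repeat with shifted breakpoints to control for junctions. If both versions glow, local disruption is supported. I can't count on that, since such rescue has little precedent and its mechanism is only inferred.

Nor can I cross out "activator" yet, especially if flipping doesn't rescue. Trimming might remove an activator together with a repressor it normally offsets. I'll mutate adjacent sites alone and with the Sox substitution. Brighter or restored GFP would suggest a repressor.

All this concerns our reporter. Whether the native gene needs that end would take genome editing.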